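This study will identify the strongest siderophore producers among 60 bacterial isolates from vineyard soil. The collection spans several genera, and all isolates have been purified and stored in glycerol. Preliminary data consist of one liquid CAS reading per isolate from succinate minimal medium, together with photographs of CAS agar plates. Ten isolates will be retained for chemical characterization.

The primary outcome will be each isolate's maximum titer across carbon sources and sampling days. Preliminary readings will justify no exclusions, because succinate can conceal strong producers, as can glucose.

Washed cells will therefore be grown in parallel on 20 mM glucose, on carbon-matched 30 mM succinate and, resources permitting, on 5 mM benzoate. Cultures will receive no added iron and will be sampled on days 3, 5, and 9.

Because reducing phosphate can depress production, a pilot will compare about 70 mM with one-tenth strength, recording biomass and final pH. Full strength will be retained if it yields more, with supernatants and blanks diluted at least fivefold in water. Diluted medium must read like water. Low phosphate will be used where dilution erases weak signals.

The response, (blank − sample)/blank at 630 nm, will be converted using desferrioxamine B standards in identically diluted medium and multiplied by the dilution factor.

Ranks will be reported with the condition that produced them, and similar titers will share a rank. Poor growth or an agar halo with negative liquid results will trigger retesting in another medium.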